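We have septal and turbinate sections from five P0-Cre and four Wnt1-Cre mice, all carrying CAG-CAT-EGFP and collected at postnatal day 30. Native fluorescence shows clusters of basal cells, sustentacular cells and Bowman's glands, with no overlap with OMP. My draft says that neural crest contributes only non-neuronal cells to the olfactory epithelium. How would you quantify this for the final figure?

That sentence could wrongly exclude a whole cell class. Your reporter can leave receptor neurons blank with either driver, whereas ROSA26-lacZ labels a proportion of them with P0-Cre. Green basal cells without green neuronal progeny are the warning. Findings elsewhere are mixed, so settle it in your colony.

Most importantly, breed P0-Cre to ROSA26-lacZ and collect at day 30. Stain for OMP and β-galactosidase, amplifying the latter with tyramide. Use anti-GFP on the existing series, and set thresholds on identically treated Cre-negative sections.

Next, cross both reporters to a germline Cre and calculate the percentage of OMP-positive cells labelled at day 30. A zero in your fate map counts only if this control approaches 100% and the reporter also recombines at your driver's stage, which needs a stage-matched Cre control if it acts late.

Survey the whole epithelium, since clusters are far apart, and plot fractions by mouse, cell type and reporter. Before calling labelled neurons crest-derived, repeat with Wnt1-Cre on the validated reporter and look for local Cre expression.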